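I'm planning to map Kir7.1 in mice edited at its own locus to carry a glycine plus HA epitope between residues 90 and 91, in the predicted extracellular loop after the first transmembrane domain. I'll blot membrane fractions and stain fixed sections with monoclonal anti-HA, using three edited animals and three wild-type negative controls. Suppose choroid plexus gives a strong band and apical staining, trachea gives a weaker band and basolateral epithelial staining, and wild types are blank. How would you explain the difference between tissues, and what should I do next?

The tag sits near the pore, so could it distort the picture? Altered conduction would not itself invalidate a map, and misfolding would typically trap protein inside cells. You instead see polarised staining, including the established apical location in choroid plexus, from the same protein in both tissues. A tag artefact is therefore unlikely.

The natural explanation is cell-specific sorting. Kir7.1 follows the Na,K-ATPase, which is apical in choroid plexus and basolateral in airway, where the channel could recycle potassium for the pump. The weaker tracheal band probably reflects lower expression or dilution by non-epithelial tissue.

Next, co-stain for Na,K-ATPase, ZO-1 and airway cell markers to confirm the membrane domains and identify the expressing cells.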